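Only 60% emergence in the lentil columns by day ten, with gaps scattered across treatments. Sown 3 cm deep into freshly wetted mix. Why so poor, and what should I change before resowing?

The likeliest cause is that the mix was too wet, leaving seeds short of oxygen and prone to rot. Freshly wetted columns can stay soggy for days, and 3 cm is a normal depth for lentils. Scattered gaps also fit a weak seed lot, but argue against a treatment effect.

Dig up about twenty missing seeds. Soft, smelly seeds or browned shoots indicate waterlogging or damping off. Hard, unswollen seeds mean impermeable coats if the mix is moist, or poor wetting if it is dry. Healthy shoots bent beneath the surface point to crusting or overpacking. Meanwhile, put 50 to 100 seeds on damp paper at 20°C for a week. If fewer than about 85% germinate, replace the lot, unless the failures are simply hard and need nicking.

Before resowing, let the columns drain for 48 hours, and replace the top layer wherever you found rot. Sow 2 to 3 cm deep under loose, moist mix, keep them near 20°C, and water only lightly until emergence. Avoid soaking the seed, since rapid water uptake can damage it, and use a labelled fungicide dressing if rot recurs.

The best insurance is to sow three seeds per position, or two pregerminated ones with radicles just showing, and thin to one. Restart all the columns together so that plant age doesn't confound your treatments.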